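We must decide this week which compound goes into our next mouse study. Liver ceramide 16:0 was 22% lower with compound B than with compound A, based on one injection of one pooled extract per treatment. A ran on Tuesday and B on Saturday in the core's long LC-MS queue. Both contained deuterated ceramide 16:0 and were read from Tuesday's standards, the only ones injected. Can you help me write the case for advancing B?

Remeasure before choosing. The ceramide/standard ratio can shift over several days despite the matched label, and a slope about a fifth lower on Saturday would explain B's whole advantage. Your data cannot show whether that happened. Also, the difference between two single readings has a relative standard deviation near √2 × CV. If your CV were 20%, that would be 28%.

Inject A and B in alternating replicates beside fresh standards, with about six pooled quality controls per plate. Use individual animals' extracts, since repeat injections of pools cannot establish a treatment effect. If you need several plates, put a full curve on each and use whichever acceptable curve is closest in time.

Fit each with 1/concentration weighting, requiring r² above 0.99 and at least six standards within 25% of nominal. With standards in albumin, concentration is (ratio − intercept)/slope. Check that the controls stay level, with a CV within 25%. Write the case for B if the difference persists and its confidence interval excludes zero.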